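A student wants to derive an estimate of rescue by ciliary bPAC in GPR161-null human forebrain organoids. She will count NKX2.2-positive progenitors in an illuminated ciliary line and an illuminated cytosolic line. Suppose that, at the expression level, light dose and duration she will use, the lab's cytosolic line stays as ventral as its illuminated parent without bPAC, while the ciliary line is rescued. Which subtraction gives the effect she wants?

Subtract the ciliary line's NKX2.2-positive fraction from the cytosolic line's, using the cytosolic line as the negative control.

To see why, let P be the ventral fraction of the lit parent. Each construct removes some amount from that starting value. Call the amount A for ciliary bPAC and B for cytosolic bPAC. The two counts are then:

Lit ciliary fraction = P − A

Lit cytosolic fraction = P − B

Taking the first from the second leaves A − B. This equals the ciliary effect when B is negligible.

That condition fails in GPR161-null forebrain organoids when cytosolic bPAC is strongly expressed and chronically lit, as with CAG-driven bPAC(F198Y) pulsed for two weeks. The untargeted enzyme then reduces ventral progenitors too, and the subtraction can conceal a real rescue.

Here, however, the cytosolic line matches its lit parent while the ciliary line responds, at the very expression level, dose and duration she will use. Compartment specificity has been shown for her conditions, so B drops out and the difference estimates A. She should keep those settings and make the ordinary subtraction.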